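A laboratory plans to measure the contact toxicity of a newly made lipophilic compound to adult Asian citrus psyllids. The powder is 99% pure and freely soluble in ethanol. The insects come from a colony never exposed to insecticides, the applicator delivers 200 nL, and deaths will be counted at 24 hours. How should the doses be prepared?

Resistance from earlier spraying is no concern in an unexposed colony. More important is that a coating separates the substance from the place where it will register. Material on the wrong side of a barrier tends to be scored as missing. A peptide made in a bacterial reactor, for example, can almost escape chromatographic detection, probably because membrane vesicles shield it from extraction.

Here the barrier is cuticular wax and the detector is the insect. Poor entry would inflate the LD50, or make a useful compound seem inert.

Even when completely dissolved, a lipophilic insecticide can fail by contact without a little nonionic surfactant, which probably aids spreading and uptake. Therefore use ethanol containing 0.01% Tween-80 from the outset. Dissolve the powder at 1.5 mg/mL for a top dose of 300 ng, and make four threefold dilutions in the same vehicle. Treat controls with that vehicle too, and check that fewer than 10% die.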